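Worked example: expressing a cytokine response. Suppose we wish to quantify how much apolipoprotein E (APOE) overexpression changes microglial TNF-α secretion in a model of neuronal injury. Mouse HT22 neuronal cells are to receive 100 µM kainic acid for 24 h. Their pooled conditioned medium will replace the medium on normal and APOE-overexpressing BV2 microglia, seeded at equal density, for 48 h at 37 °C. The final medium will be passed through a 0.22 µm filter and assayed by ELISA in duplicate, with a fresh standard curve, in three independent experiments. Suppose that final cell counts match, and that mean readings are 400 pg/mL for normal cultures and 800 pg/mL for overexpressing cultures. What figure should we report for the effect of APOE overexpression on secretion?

Picture what a BV2 cell meets at the medium change. It is suddenly bathed in day-old neuronal medium containing whatever the HT22 cells released, along with leftover kainate. It can begin releasing TNF-α within hours, and then spends two days secreting, taking some back up and using the remaining nutrients. Both lines receive the same pool and finish at matching counts, so cell number is an unlikely explanation for the difference.

Could some of the TNF-α have arrived with the medium? HT22 cells are likely to make little compared with stimulated microglia, and any carryover enters both cultures equally. It cancels from the 400 pg/mL difference and pulls the ratio towards one, so it cannot inflate the effect. Even a generous 50 pg/mL persisting to the end would change the ratio only from 2.0 to 750/350, or about 2.1. A cell-free well of conditioned medium would show how much there is.

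The cell may also be responding partly to the residual kainate, and by 48 hours it may be past its peak secretion. That limits the description to accumulated TNF-α in this medium, without identifying the trigger or a peak rate, but the comparison between the lines remains fair.

Finally, a secreted TNF-α molecule has to survive the incubation and pass the filter. Some will decay or stick, but similar fractional losses cancel in the ratio. A fixed loss on the membrane could exaggerate it, though that would have to be a substantial share of the signal, which is unlikely with a low-binding filter and medium rich in competing protein.

I'd report a twofold level of secreted TNF-α with APOE overexpression, which is a 100% increase, from 400 to 800 pg/mL. Describe it as accumulation over 48 hours in conditioned medium from kainate-treated HT22 cells, with the uncertainty calculated from your three independent experiments.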